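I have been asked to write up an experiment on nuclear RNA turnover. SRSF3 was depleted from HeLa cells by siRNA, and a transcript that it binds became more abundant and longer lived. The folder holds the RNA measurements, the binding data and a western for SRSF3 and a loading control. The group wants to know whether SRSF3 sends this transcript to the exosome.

I need to know what else these cells lost. Knocking down SRSF3 in HeLa also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. Even a bound transcript could survive longer simply because the decay machinery is depleted, and our western cannot show that.

I will probe knockdown and control lysates for all three, alongside SRSF3, the core exosome subunit RRP40 and a loading control, and quantify against diluted control lysate. While NEXT is reduced or unmeasured, my wording will be that SRSF3 promotes turnover, either directly or by maintaining NEXT.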